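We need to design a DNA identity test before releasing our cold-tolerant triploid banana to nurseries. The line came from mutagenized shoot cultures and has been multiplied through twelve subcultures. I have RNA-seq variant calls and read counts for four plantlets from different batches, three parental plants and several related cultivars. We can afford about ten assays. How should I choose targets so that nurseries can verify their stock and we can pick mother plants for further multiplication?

Your test depends on first learning whether the line is genetically uniform. Shoot cultures can pass different cell lineages to different plantlets. If you retain only changes common to all four, a single intact plantlet removes a deletion that most of your stock may carry. Combining reads is no remedy, because an equal mix of deleted and intact material leaves the allele near 1/6, still apparently heterozygous.

1. Define a baseline of sites heterozygous in all three parents, starting at depth above 10 and more than five reads for each allele.

2. Plot allele loss along the chromosomes for each plantlet on its own, using adequately covered sites. This step matters most. Examine both broad windows and runs of a few genes, and judge background from parent-to-parent comparisons.

3. Restore sites discarded by SNP-cluster filters within each run. Losing one copy should leave fewer heterozygous sites, with fractions shifted from 1/3 or 2/3 toward 1/2.

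4. Accept incomplete losses. With a proportion f of cells affected, an allele found only on the deleted copy sits near (1−f)/(3−f), approximately so in RNA. Record regions as shared or sample-specific and carry both forward.

5. Sequence a couple of sites per region from genomic DNA to rule out allele-specific expression. Survey dozens of plantlets and several organs per plant, with parental controls. A leaf can retain an allele that the roots have lost. Verify copy number by digital PCR.

6. Separately, select point mutations present in all four plantlets and absent from the parent and related cultivars. Validate them in independent plants.

Base the identity test on the validated point markers. Use the remaining assays to track deletions in prospective mother plants, placing them well inside the approximate boundaries. Continue testing cold tolerance directly, since none of these markers is shown to cause it, and this screen misses unexpressed and homozygous regions.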